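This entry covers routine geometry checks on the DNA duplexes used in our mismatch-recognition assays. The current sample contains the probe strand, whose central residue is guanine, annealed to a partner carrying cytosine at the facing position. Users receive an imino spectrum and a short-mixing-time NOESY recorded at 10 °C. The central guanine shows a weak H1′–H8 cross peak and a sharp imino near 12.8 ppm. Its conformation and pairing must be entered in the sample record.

NOE intensity falls with the sixth power of distance, so a weak H1′–H8 peak indicates anti unless broadening has diminished it. That exception matters when two opposed guanines alternate in the syn position. Here the partner is cytosine, so use the normal procedure on the unmodified sample.

1. Trace the sequential base-to-sugar contacts through the center, because every later step depends on correct assignments.
2. Integrate a resolved cytosine H5–H6 peak, whose fixed separation of about 2.45 Å provides a ruler.
3. Divide that intensity by the guanine's H1′–H8 intensity, take the sixth root, and multiply by 2.45 Å. This distinguishes anti, near 3.7 Å, from syn, near 2.5 Å.
4. Find the cross peaks from the guanine imino to the cytosine amino protons, since these support Watson–Crick pairing alongside the imino shift.
5. Record an anti guanine in a standard G–C pair with three hydrogen bonds once these checks agree. No further sample is needed, because the data already answer the question.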